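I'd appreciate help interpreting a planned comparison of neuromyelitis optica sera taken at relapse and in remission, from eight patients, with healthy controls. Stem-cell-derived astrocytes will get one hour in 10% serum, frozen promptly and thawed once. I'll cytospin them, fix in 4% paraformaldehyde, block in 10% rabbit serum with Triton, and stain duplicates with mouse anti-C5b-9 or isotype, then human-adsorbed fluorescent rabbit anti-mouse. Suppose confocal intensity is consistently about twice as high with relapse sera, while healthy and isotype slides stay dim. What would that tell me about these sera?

My first question is whether the fluorescence could be patient IgG, since relapse sera may coat astrocytes more heavily. For that to double the signal, the secondary would have to recognise human antibody substantially. It is human-adsorbed, and the isotype slides carry the same patient IgG yet stay dim, so I can set that aside.

Next I wonder about preformed soluble C5b-9 sticking to the cells. It can rise in active disease, but it inserts poorly into membranes, is diluted tenfold and should mostly wash away. Fresh assembly seems much likelier, especially as prompt freezing and one thaw preserve complement well.

I also notice that each serum supplies both antibody and complement. Either could differ enough between visits to contribute to a twofold change, particularly if treatment differs. That limits the explanation, while leaving the measured difference real.

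I'd therefore conclude that, in these eight patients, relapse sera deposit more terminal complement complex on astrocytes than their remission sera do under your conditions. That fits greater complement activation by aquaporin-4 antibodies, though it doesn't by itself establish antibody specificity, a doubled titre or twice as much cell death. To locate the difference, I'd heat-inactivate the sera and add back one common source of human complement. If the relapse excess persists, and disappears on astrocytes lacking aquaporin-4, I'd attribute it to those antibodies.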